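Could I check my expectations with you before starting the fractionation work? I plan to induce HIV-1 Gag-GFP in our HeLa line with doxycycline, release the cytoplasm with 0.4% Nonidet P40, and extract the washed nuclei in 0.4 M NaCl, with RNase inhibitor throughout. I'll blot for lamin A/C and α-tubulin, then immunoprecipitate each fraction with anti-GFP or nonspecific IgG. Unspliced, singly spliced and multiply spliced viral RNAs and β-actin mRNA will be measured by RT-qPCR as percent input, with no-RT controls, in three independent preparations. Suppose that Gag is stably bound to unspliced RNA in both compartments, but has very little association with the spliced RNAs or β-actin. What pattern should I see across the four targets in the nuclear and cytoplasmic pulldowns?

Percent input measures the recovered share of each RNA, so abundant β-actin gains no automatic advantage. As a rough guide, washed beads retain 0.01–0.1% of an unrelated transcript, whereas a stable complex might yield 1–10%.

RNA sticking to GFP or its antibody would escape the IgG control, but it would have to rise tenfold or more above ordinary background, and favour unspliced RNA, to mimic the result. GFP is an acidic protein with little RNA affinity, whereas Gag's nucleocapsid domain binds the packaging signal with roughly nanomolar affinity. General stickiness should also raise the spliced RNAs and β-actin, making it an unlikely source of selective recovery.

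The 0.4 M NaCl weakens electrostatic contacts and could reduce nuclear yield, but specific Gag binding is comparatively salt resistant, and the complexes are assumed stable. Antibody capacity could also limit yield: a few micrograms bind tens of picomoles, against roughly 2–20 picomoles of Gag from ten million cells at 100,000 to a million copies each. Any saturation would lower cytoplasmic recovery without changing the ranking of targets.

The expected pattern is therefore strong enrichment of unspliced RNA with anti-GFP over IgG in both nuclear and cytoplasmic fractions. Singly spliced RNA, multiply spliced RNA and β-actin should remain at or slightly above IgG background, using splice-junction assays for the spliced species. No-RT signals should be negligible, with lamin A/C marking nuclei and α-tubulin confined to the cytoplasm. The two unspliced percentages need not match, because bound fractions and recovery can differ between compartments.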